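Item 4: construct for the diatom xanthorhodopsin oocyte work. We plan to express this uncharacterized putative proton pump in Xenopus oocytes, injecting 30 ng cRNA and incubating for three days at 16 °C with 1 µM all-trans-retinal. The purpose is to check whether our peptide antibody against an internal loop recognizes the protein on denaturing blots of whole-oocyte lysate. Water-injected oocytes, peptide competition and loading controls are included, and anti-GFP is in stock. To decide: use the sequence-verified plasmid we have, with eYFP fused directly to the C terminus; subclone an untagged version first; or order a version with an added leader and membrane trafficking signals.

The three constructs could differ considerably in where the protein ends up. A diatom rhodopsin may stay in the oocyte's internal membranes, and a leader with trafficking signals might improve its delivery to the surface. That would matter for recording photocurrents, but whole-oocyte lysate contains internal and surface membranes alike. Protein retained in the endoplasmic reticulum is still antigen on a blot.

Tagged and untagged protein might likewise differ in folding, retinal binding or pumping. None of these is being measured, and denaturation largely removes the conformational differences. The antibody targets an internal loop, whose sequence is unchanged by a C-terminal fusion, so there is little reason to expect eYFP to mask it. An antibody against the free C terminus would have been another matter. The fusion will run roughly 27 kDa heavier, which is predictable enough for identifying the band, even allowing for the irregular migration of membrane proteins.

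Expression can vary between oocytes and batches, and this protein is uncharacterized, so a blank blot is a real possibility. Here the tag helps. With an untagged construct, failure to express and failure of the antibody would look identical. With the fusion, the anti-GFP already in stock can independently show whether full-length protein is present in the same lysate. Any cleaved eYFP would be distinguishable by size. A matching band with both antibodies, absent from water-injected oocytes and lost from the peptide-antibody blot on competition, would be convincing recognition. A strong fusion band with anti-GFP alone would point to the peptide antibody. Success would not establish sensitivity or specificity in diatom extracts, but that is beyond this item's purpose.

Subcloning or ordering a new version would cost time without improving the answer. Use the sequence-verified eYFP plasmid you have, with the injection, incubation and controls as planned.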